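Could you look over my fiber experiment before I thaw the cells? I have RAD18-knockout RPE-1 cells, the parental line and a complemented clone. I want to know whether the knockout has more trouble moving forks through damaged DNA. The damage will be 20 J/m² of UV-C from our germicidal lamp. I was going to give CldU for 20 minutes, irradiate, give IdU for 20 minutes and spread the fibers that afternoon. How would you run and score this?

Your schedule is right. Back-to-back pulses can hide a defect when the agent needs metabolic activation, as illudin S does, because its effect on replication keeps developing for hours after washout. That calls for a wait before the second label. UV-C makes its photoproducts during the exposure itself, so the lesions are already there when you add IdU, and you should keep the pulses consecutive.

1. Give 25 µM CldU for 20 minutes.
2. Rinse with warm PBS, remove the liquid and irradiate with the lid off.
3. Immediately add warm medium containing 250 µM IdU for 20 minutes.
4. Wash with cold PBS, harvest and spread.

Handle a mock-irradiated dish of each line in the same way. Score fibers in which the CldU track runs directly into the IdU track, and divide IdU length by CldU length for each one. Mock ratios should sit near one. If UV lowers the ratio more in the knockout than in the parental line, and complementation reverses this, you have evidence that RAD18 supports fork progression on damaged DNA.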